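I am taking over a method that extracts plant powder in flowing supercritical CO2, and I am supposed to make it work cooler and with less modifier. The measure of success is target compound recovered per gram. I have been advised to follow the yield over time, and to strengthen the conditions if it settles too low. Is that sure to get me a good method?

It will reliably tell me what a practical extension buys. It cannot promise that a mild setting will match the original yield.

For marigold faradiol esters, cooling or cutting ethanol lowers the plateau, and doubling the run leaves the gap open. The stronger conditions recover more. Results differ between labs, however, and green tea shows both low plateaus and near catch-up. So I cannot simply calculate a longer time from a slower starting rate.

I'll run the original and mild settings for twice the usual duration, collecting timed fractions. Using a calibrated assay, I'll multiply each concentration by its fraction volume, add the amounts in order and divide by the powder mass. I'll also try each change alone, since temperature and modifier interact.

A curve that keeps rising gives me a measured late yield to set against time and solvent. Once one flattens below the original yield, I expect little more from it. In that case I'll move modifier and temperature back toward the original pair and end the run where the new curve levels off.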